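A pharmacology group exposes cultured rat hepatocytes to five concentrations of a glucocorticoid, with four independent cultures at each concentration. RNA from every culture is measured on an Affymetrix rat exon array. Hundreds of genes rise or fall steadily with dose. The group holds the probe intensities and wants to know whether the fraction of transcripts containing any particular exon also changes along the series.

Start with the molecules. An exon's abundance equals its gene's transcript abundance multiplied by the fraction of transcripts containing it. Call the log2 abundance of the gene x and the log2 fraction f, so that the exon's log2 abundance is x + f.

Arrays report these quantities imperfectly. Approximately, the exon estimate is E = a + p(x + f), and the gene estimate is G = b + qx. Here a and b reflect probe affinity, while p and q describe how strongly each summary responds.

Comparing two doses eliminates the constants, giving ΔE = p(Δx + Δf) and ΔG = qΔx. The splicing index is therefore

SI = ΔE − ΔG = pΔf + (p − q)Δx.

Substituting Δx = ΔG/q gives

SI = pΔf + (p/q − 1)ΔG.

Only the first term is splicing. The second vanishes for a changing gene only when p = q. With PLIER for exons and IterPLIER for genes, q tends to exceed p, probably because IterPLIER favors bright, responsive probesets. Even when Δf = 0, a rising gene then yields apparent skipping and a falling gene yields apparent inclusion. The same algebra holds for slopes across doses. Because the error is systematic, stricter p-values will not remove it.

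The procedure follows from making p and q similar.

1. Summarize both levels with RMA, which applies background correction, quantile normalization and median polish and returns log2 values.
2. Call exons present at a dose when DABG p < 0.05 in at least half the cultures. Keep uniquely hybridizing exons present at some dose, in genes with at least half their exons present at every dose.
3. Compute E − G per culture and regress it on log dose.
4. Plot these slopes against the genes' own dose slopes. The correlation should be near zero, whereas a downward trend suggests that the second term remains.

Passing this check does not establish any single event, so verify candidates by RT-PCR.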